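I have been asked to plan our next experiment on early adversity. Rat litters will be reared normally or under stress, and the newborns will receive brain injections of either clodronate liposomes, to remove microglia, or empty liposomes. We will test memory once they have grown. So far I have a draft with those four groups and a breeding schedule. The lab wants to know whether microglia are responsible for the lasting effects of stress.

What would my stressed controls actually have experienced? They get stress, anesthesia, a needle and particles that microglia engulf. If memory suffers only under that combination, clodronate could prevent a deficit that we helped create, and I would wrongly attribute it to stress alone.

Above all, then, I need saline and uninjected groups under both rearing conditions, making eight groups. Within each treatment and sex, I will subtract the normally reared mean from the stressed mean. Then I will compare those effects using interaction contrasts with confidence intervals. Saline against uninjected tests the procedure, and empty liposomes against saline tests the vehicle. I can argue for microglial involvement in stress alone if all three controls show a similar deficit and clodronate shrinks it.

The evidence for a combined challenge is thin, so I should also examine microglia about 24 hours after saline or empty liposomes. I will score the percentage of unbranched cells and count a shift either way. Finally, I need to check how long depletion lasts and whether it impairs unstressed rats.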